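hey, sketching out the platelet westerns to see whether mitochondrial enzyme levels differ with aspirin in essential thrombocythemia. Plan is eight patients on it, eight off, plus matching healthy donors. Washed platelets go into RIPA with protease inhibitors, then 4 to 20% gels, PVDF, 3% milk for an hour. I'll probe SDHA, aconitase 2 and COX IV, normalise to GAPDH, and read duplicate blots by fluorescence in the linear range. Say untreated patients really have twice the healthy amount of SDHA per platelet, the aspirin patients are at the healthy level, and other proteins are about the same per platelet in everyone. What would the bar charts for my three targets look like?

Each bar will be the target signal divided by GAPDH. Since GAPDH per platelet is about the same in everyone and you're reading in the linear range, that ratio tracks the amount of target per platelet. SDHA is a small fraction of total protein, so doubling it won't noticeably change how many platelets' worth you load in a lane.

GAPDH doesn't report mitochondrial content, so I did wonder whether a higher SDHA bar could just mean more mitochondria per platelet. For that to explain a doubling, though, aconitase 2 and COX IV should rise roughly twofold too, and in your scenario they're unchanged. Your panel already covers the question with a matrix enzyme and an inner membrane protein, and dividing SDHA by either would give the same twofold difference as dividing by GAPDH.

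Individual donors will scatter around their group means, and the duplicate blots should be averaged to give one value per person. Then scale each target to its own healthy mean, since raw intensities aren't comparable between antibodies.

With healthy set to 1, the SDHA chart will show healthy donors at 1, untreated patients at about 2 and aspirin patients at about 1. The aconitase 2 and COX IV charts will both be flat, with all three groups at about 1.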